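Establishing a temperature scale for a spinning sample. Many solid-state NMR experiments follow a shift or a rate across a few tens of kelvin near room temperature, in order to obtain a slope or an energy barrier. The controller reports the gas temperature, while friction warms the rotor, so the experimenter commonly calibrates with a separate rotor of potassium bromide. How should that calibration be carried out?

Potassium bromide offers two thermometers, the ⁷⁹Br T1 and the ⁷⁹Br chemical shift, and both should be read. In a 1.3 mm probe at 700 MHz, with external KBr and set points of 263–283 K, they can disagree by about 10 K, at slow as well as fast spinning. T1 can also give a span about half again as large as the shift's while matching the change in set point. A calibration based on either alone can therefore look convincing and conceal a discrepancy that passes into every fitted slope.

The cause is unknown, and results differ between laboratories. These figures are not corrections, nor should they be assumed for other probes, fields or temperature ranges. Each probe needs its own check.

Begin by anchoring the shift at a known temperature obtained independently of T1, since otherwise some agreement is built in. Choose three set points covering the experiment. At each, allow equilibration and measure T1 and shift back to back. Collect the series at both a slow spinning rate and the working rate, and repeat the first point to reveal drift.

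Next, make two separate comparisons. Ask whether the absolute temperatures agree, and whether the spans from coldest to warmest agree. When both do, within the precision required, the usual calibration stands.

When either comparison fails, inspect the referencing and the T1 fits. Then measure neat methanol using the same probe, set points, spinning rate and gas flow. With Δ as the hydroxyl–methyl separation in ppm, the temperature in kelvin is

T = 409.0 − 36.54Δ − 21.85Δ².

Methanol serves as a cross-check, and a matching span does not confirm its absolute temperatures. Take the span it supports as the first working choice, and report the disagreement alongside the result. Where no two methods agree, calculate the result on each scale and report the range.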